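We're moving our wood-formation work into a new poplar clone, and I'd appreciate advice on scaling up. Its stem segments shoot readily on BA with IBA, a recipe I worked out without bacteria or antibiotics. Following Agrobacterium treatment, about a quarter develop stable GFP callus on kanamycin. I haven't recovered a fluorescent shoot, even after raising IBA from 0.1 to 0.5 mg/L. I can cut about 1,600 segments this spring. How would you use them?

I would use them to choose the medium again, this time with inoculation and kanamycin included. Easy shooting in clean tissue can badly overpredict transgenic recovery. Your IBA increase also left two possibilities untested: a different auxin, and a narrow optimum between those doses.

Hold BA at your current level and prepare ten media, with either IAA or IBA at each 0.1 mg/L step from 0.1 to 0.5. Assign 150 segments to each, split over several infections and at least four dishes. A medium with 2% success will then show at least one shoot about 95% of the time. Use the remainder as uninoculated controls, with and without selection.

Carry each formulation unbroken from preculture to shoot emergence, refreshing it every two weeks. Compare independent fluorescent shoots per segment inoculated, then vary BA from 1.5 to 3.0 mg/L in the next round.

The case for IAA is modest and comes from grapevine, so your comparison must settle it for poplar. Count lines only after rooting and molecular confirmation.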